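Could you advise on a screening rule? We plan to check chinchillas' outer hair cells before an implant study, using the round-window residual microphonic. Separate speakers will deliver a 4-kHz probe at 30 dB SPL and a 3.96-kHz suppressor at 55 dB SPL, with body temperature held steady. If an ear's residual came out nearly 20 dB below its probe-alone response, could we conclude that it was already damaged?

Most people would first suspect the tones of interacting in the loudspeaker, but you are using one speaker for each. My concern is that you're judging a group by its net output, which can be slight whenever the members respond differently. In rubber-hand illusions, for example, averaging ratings of ownership and touch can hide a real change in ownership alone.

Your group consists of hair cells at the probe's traveling-wave peak. Their phases are so spread out that they go beyond diluting each other and largely cancel. Your rule would therefore discard healthy ears.

So no, you couldn't. About 18 dB down is normal for these tones in chinchillas. Screen with the suppressor at about 2.1 times the probe frequency, where the selected currents reinforce each other and a 4-kHz probe gives a residual around 8 dB down. That pair examines the suppressor's place, 8.4 kHz, so sweep both tones at a fixed ratio until the suppressor has covered your region. Compare any dips with compound action potential thresholds before excluding an ear.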